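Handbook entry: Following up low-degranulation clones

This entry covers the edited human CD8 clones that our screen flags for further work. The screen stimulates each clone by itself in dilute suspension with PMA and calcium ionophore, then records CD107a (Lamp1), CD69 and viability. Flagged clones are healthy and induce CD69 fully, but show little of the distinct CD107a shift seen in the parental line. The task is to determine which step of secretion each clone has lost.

Most people would begin with the granule machinery, and here that is correct. It becomes premature when the deficit appears only with targets, because the drugs skip early TCR signals without replacing integrin-dependent attachment. Our screen reveals the deficit with no target to attach to, so follow the ordinary route.

1. Repeat the stimulation beside resting and parental cells. Laboratories report mixed results with drug stimulation, so verify that your parental batch gives an unmistakable shift.

2. Stain permeabilised cells for Lamp1 and granzyme B. A shortage of the marker or of granules could lower surface staining even if release worked normally.

3. Measure granzyme B in the supernatant as a fraction of the total in cells plus supernatant. This confirms poor secretion independently of CD107a.

4. Film labelled granules near the plasma membrane during stimulation. Failure to arrive suggests a transport fault, failure to stay suggests docking, and lingering without release suggests priming or fusion.

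5. Re-express the edited gene. Recovery ties the defect to the edit and argues against a peculiarity of the clone.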